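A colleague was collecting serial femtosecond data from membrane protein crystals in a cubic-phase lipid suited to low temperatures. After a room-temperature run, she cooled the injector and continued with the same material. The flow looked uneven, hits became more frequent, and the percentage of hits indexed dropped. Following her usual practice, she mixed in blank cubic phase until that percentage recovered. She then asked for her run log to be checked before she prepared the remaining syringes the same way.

The dilution probably cost her usable frames. A lipid that remains cubic can still stiffen on cooling, so it leaves the nozzle broader and accumulates under the pulses instead of detaching. The longer path can give around twice the hits. Some contain several crystals and fail to index, yet the total indexed goes up. By restoring the percentage, she gave away that gain.

She should recompute all three runs as indexed frames divided by collected frames. Next, for each hit fraction H, she should compare the indexed share with −(1 − H)ln(1 − H)/H, the expected share of single-crystal hits. Rough agreement, together with overlapping lattices in rejected images, supports crowding. A large shortfall suggests false hits or damage, and sharp wide-angle rings would indicate ice or crystallized lipid, where this explanation fails.

Because the effect has not been widely tested, she should also average dozens of beam-on stream widths at each temperature. If the cold stream is thicker, she should leave the remaining syringes undiluted and try multi-lattice indexing. Below about 63% hits, dilution reduces the expected single-crystal yield.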